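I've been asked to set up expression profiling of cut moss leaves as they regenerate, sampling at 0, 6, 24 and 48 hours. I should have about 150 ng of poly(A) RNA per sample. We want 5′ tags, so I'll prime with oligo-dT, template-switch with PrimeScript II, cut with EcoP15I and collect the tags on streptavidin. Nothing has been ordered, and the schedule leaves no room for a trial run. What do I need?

My first instinct is to put biotin only on the template-switching oligo (TSO), since it marks the end I want. But that leaves the oligo-dT primer unmodified, and I should then expect byproducts containing the primer's own sequence. Bench experience is that 5′ biotin-TEG on the primer suppresses them, so both oligos will get it.

I don't know which step the modification acts at, so I'll keep it through reverse transcription and the first PCR. That means 1.2 µM of each modified oligo in the 10 µl reverse transcription. After hydrolyzing the RNA, I'll run three cycles with 0.3 µM each of the modified oligo-dT primer and a biotin-TEG primer matching the TSO.

Will that spoil the capture? Poly(A)-end fragments can now stick to the beads, so I need the final PCR to select 5′ ends. I'll give the TSO its own handle, amplify for twelve cycles from that handle and the ligated adaptor, and gel-purify the tag product.

Today I'll order the primer, the TSO and its matching PCR primer, all with 5′ biotin-TEG.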